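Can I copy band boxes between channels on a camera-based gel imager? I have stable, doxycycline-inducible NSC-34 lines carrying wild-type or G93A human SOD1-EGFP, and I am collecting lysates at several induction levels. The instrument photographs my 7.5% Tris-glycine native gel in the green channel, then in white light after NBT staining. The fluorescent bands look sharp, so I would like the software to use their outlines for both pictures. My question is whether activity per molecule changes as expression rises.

Your two pictures arise from different sets of proteins. Green light comes from the fusion, whereas clearing comes from any active dismutase, including the cells' mouse SOD1. On this gel, mouse SOD1 and SOD1-EGFP travel so close together that even a sharp fluorescent outline can enclose host activity. At low induction, that contribution is divided by very little fluorescence, so activity per molecule could seem to fall as expression rises. A different camera cannot fix this.

Remake the lines with SOD1-tdTomato, which resolves sufficiently for densitometry. Your present lines are still good for cell imaging and SDS-PAGE immunoblots.

Then align the pictures and place your boxes at the fusion positions in two control lanes, one with parental cells and one with an inactive G85R fusion. Any clearing there means the gel percentage or run time needs changing. Do check, since the tag recommendation rests on qualitative evidence. With both channels linear, divide background-corrected fusion clearing by fluorescence for the same species at every induction level. Omit the host band and normalize to a wild-type reference on each gel.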